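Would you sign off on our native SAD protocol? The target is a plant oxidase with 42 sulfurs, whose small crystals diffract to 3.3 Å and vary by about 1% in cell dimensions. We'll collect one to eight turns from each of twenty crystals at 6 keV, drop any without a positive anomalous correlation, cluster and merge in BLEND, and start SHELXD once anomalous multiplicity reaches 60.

The protocol seeks a difference too small to see in one sample, and trusts routine pooling to bring it out. In that regime, single-sample scores are largely noise, and systematic scaling errors can persist through any amount of averaging.

Your Bijvoet differences will be near 1%, and BLEND's synthesis mode merges with AIMLESS. Such a merge can give almost no correct sites from solvable data, probably because of those errors. Your filter will also discard useful crystals, since zero or slightly negative individual correlations are common. You could end up blaming the crystals for losses made in processing.

I'd revise it, above all by changing the merging program. Give every consistently indexed, unmerged set to phenix.scale_and_merge, keeping Friedel mates separate, for local scaling and weighting that protects anomalous differences. Set minimum_datafile_fraction to about 0.05 so that single turns are included. Let BLEND define clusters, but merge them in Phenix, and keep the full set unless a subset is clearly better.

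Raise your target as well. Multiplicity around 60 with overall I/σ around 70 can still fail, so aim nearer 250 and 125, as rough guides based on limited experience. If the Phenix merge remains weak, add long, low-dose sweeps from good crystals.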